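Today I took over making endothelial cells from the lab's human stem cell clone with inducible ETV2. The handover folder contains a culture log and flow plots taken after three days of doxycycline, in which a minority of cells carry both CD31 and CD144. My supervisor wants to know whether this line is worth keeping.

A quick verdict of transgene silencing could condemn a good clone. Medium alone can mean roughly 30% purity in LaSR, 80% in mTeSR or over 90% in plain DMEM/F12, and insulin by itself hurts.

Before judging, I will repeat the induction on an almost confluent layer, seeded at 100,000–300,000 cells/cm², using insulin-free DMEM/F12 plus only 1 µg/mL doxycycline for three days. Some cells will die, and expansion can come later. Reports from other groups are mixed, so I will test the logged conditions in parallel and compare double-positive fractions.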